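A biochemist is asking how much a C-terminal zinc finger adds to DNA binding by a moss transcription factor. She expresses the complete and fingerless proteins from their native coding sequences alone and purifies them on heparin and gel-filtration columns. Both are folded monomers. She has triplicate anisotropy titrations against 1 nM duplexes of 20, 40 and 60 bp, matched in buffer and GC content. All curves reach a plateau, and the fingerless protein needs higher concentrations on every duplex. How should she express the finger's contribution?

Begin with what produces each curve. Provided binding leaves the dye's brightness unchanged, anisotropy rises in proportion to the fraction of DNA bound. For simple binding with protein in excess at concentration P,

signal = baseline + amplitude × P/(KD + P).

The fitted KD belongs to the molecule in the tube, including anything fused to it. Suppose a tag multiplies the complete protein's KD by a and the fingerless protein's KD by b. With R defined as KD(fingerless)/KD(complete),

measured R = native R × b/a.

A shared tag cancels only when a equals b. That can fail when it blocks a secondary surface on which only the shortened protein depends. Comparisons of fusions therefore need repeating with the tag removed or relocated.

These proteins, however, were made from their native coding sequences alone. Nothing is fused to either, so a and b both equal one, and the measured ratio is the native ratio. No tag controls are needed, and the ordinary analysis applies.

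1. Fit each replicate for KD and inspect the residuals. If KD approaches the 1 nM probe concentration, use the quadratic binding equation, because free and total protein then differ.
2. Average ln KD over the replicates for each protein and duplex.
3. Subtract the complete protein's mean from the fingerless protein's mean to obtain ln R. Its standard error is the square root of the sum of the two squared standard errors.
4. Exponentiate to obtain the fold loss of affinity, and report it with its uncertainty for each duplex. The existing series already shows whether the effect varies with length.

Both proteins are folded monomers, so neither unfolding nor a lost dimer explains the difference. Binding weakens at every length yet still saturates. She can report that the finger contributes R-fold to affinity and that the protein can bind without it.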